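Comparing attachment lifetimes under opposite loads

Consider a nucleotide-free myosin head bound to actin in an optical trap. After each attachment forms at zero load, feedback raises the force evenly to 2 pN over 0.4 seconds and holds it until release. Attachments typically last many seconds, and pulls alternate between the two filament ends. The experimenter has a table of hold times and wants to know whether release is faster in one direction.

The detail that matters is the 0.4-second rise, which corresponds to 5 pN/s. Plateau lifetimes become suspect when a trap jumps abruptly, loading the bond thousands of times faster than this. Such jumps can introduce a directional difference, possibly by changing how the bond breaks, although the evidence is limited to one dynein fragment and no safe threshold is known. Here the force already arrives as gently as it would in the slow ramps used to check for that effect. The spike is absent, and ordinary lifetime analysis applies.

Start each clock when the force reaches 2 pN, and plot a survival curve for each direction. Treat attachments still intact when recording stops as censored. If the curves are single exponentials, estimate each release rate as the number of releases during holds divided by the total holding time, including censored holds. Otherwise, compare the full curves.

Finally, bootstrap a confidence interval for the ratio of the two rates. An interval that excludes one supports direction-dependent release at this force.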